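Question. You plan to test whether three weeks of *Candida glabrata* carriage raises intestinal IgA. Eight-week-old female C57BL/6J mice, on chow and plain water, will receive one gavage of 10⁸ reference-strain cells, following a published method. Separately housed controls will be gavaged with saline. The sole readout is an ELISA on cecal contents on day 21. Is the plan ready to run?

Model answer. Gavage stress might affect immunity, but the controls are gavaged too.

The weakness is that a lasting exposure is inferred from one dose. An organism entering an established community may settle or vanish, and success in one laboratory doesn't guarantee it in another. If these mice lose the yeast early, unchanged IgA would be read as indifference to prolonged carriage that never occurred.

The plan is therefore not ready. Untreated mice can carry about 10³ CFU/g in the cecum for three weeks, but that evidence comes from one facility. Elsewhere, similar doses can become undetectable in 2–6 days, for unknown reasons. First run a plain-water pilot across several cages. Plate weighed stool about twice weekly and the cecum on day 21, including undiluted homogenate. Proceed if most mice plateau and remain positive while controls stay negative. Otherwise, check inoculum viability and the detection limit, and be prepared to find that clearance is real.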